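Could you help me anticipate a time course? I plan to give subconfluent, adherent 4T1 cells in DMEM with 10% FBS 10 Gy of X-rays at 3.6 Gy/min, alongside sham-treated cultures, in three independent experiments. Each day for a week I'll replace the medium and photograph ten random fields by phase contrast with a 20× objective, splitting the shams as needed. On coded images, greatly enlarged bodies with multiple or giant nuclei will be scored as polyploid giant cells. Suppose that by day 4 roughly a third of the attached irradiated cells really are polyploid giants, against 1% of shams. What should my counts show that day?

Let's follow one cell. It receives 10 Gy in under three minutes, arrests for a while, then attempts mitosis with damaged chromosomes. It may die and detach, or fail to divide and keep growing. By day 4, a cell on that second path is broad, flat and firmly attached, with giant or multiple nuclei. We photograph it where it lives, so no harvesting step loses or alters it.

Could we mistake clumps or debris for such cells? Although 4T1 cells grow in touching clusters, these generally show cell borders or bright, rounded profiles at 20×, whereas a giant has one continuous spread of cytoplasm. Dead material is mostly small and refractile, and daily medium changes remove much of it. To turn a third into a half, we would need roughly one false giant for every real one, which is implausible with such distinct shapes. Occasional mistakes might shift us a few percentage points.

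We should therefore count roughly a third of attached irradiated cells as giants on day 4, against about 1% of shams. The irradiated fields will probably be sparser, and our fraction will describe the cells still attached that day.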